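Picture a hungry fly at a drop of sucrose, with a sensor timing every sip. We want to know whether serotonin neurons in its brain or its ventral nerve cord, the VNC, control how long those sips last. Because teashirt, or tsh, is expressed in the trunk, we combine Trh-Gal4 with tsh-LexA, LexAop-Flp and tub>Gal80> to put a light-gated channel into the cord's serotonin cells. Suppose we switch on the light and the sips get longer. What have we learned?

We have learned that something among the labeled cells lengthens sips, and those cells may extend beyond the cord. This combination can spare a few brain neurons in the lateral subesophageal cluster, or SEL, and the posterior lateral protocerebral cluster, or PLP. The SEL cells occupy the position of known sugar-responsive neurons. Overlook them, and you may give the cord credit for the brain's work.

Your first and most important step is therefore to look. Take several flies of the behavioral genotype, stain for the tagged channel and serotonin, and count cells in both clusters. Presume they are labeled until you know otherwise.

Second, compare the intersection with the full driver and with the brain-restricted version made using tsh-Gal80. Remember that the two restricted genotypes can have brain cells in common.

Third, test flies both fed and after about a day of starvation. Cord serotonin slows locomotion, so trigger roughly two seconds of light at food contact. Titrate the brightness, and run unlit siblings and illuminated genetic controls.

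Fourth, analyze the sips and the gaps between them separately. With roughly normal data, divide the mean difference by the pooled standard deviation to get Cohen's d. Otherwise use Cliff's delta, the probability that a test value exceeds a control value minus the probability of the reverse.

Fifth, compare directions across genotypes and states. What if brain-restricted activation shortens sips? You still have no location, because a small subset can oppose its parent population.

Sixth, say what you activated. If imaging confirms the pattern, conclude that VNC, SEL and PLP cells, activated together, lengthened sips in starved flies.

Their separate contributions are unresolved. Feeding promotion by SEL cells and an indirect effect of slowed movement are both hypotheses. You can investigate by activating SEL selectively or by removing brain expression. Only an effect that survives verified removal belongs to the cord.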